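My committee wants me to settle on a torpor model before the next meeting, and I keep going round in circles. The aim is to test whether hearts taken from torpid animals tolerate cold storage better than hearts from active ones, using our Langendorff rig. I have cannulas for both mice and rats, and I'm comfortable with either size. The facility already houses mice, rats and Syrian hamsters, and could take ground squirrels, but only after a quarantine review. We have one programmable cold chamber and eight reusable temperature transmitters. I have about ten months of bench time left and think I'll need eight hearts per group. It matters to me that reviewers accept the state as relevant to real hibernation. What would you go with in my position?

Go with Syrian hamsters. They show deep, multiday torpor that reviewers accept as hibernation, and your facility already houses them. Ground squirrels are worth the quarantine and seasonal delay only if your committee insists on an obligate hibernator. Fasted mice are a quick fallback, but their shallow torpor supports a weaker claim.

1. Start about 24 hamsters on eight hours of light daily at room temperature for eight weeks. Move 16 to 5 °C and keep eight as warm controls. Cold animals that never hibernate make a useful extra comparison.
2. Meanwhile, use a few additional hamsters to establish perfusion. The aorta falls between mouse and rat sizes, so try your smallest rat cannula. Find a storage time that leaves control hearts with about 50% recovery, giving you room to detect protection.
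3. Implant the transmitters at least two weeks before cooling, checking battery life first. Since you can't predict who will hibernate, follow all 16 with motion sensors and confirm temperature at collection.
4. Expect onset after one to three months of cold. Take hearts on day two of a bout, after at least three bouts, alternating with controls and keeping anaesthesia and time to cardioplegia consistent.

That should finish in about seven months. Add four animals at the outset if space allows, and reassess if fewer than half are hibernating after ten weeks of cold. Stepping food down to 3 g daily can trigger hibernation within about two weeks in cold-acclimated hamsters of 115 to 135 g. Keep that as a fallback, because underfeeding can itself protect hearts, so you'd need rationed active controls. It also needs specific approval and daily checks for failed arousals.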